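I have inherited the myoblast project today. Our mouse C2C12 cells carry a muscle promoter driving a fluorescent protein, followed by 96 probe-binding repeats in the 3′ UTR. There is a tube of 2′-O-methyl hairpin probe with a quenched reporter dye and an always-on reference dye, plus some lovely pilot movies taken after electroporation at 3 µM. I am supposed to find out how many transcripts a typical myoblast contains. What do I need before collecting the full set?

These spots arise when many probes open along the tail of one message, inside a cell that is still making and degrading RNA. The probes neither recruit RNase H nor block ribosomes, so I am tempted to call them harmless. Yet in some lines, about 1.6 µM or more raises both the target mRNA and its protein by the next day. Stabilization is the likely explanation, though unproven. I must treat the pilot as possibly inflated.

First I need to know how little probe will do. I'll electroporate a series from 0.05 to 5 µM, fix at 5 hours, and run single-molecule FISH against the coding region. I'll find spots in each channel independently in 3D, pair them, and calculate matched/FISH and matched/probe. Only the former tells me what I am missing. Two-color FISH on this transcript will show the best agreement I can expect, probably around three quarters.

Even excellent agreement won't clear the dose, because FISH would see any extra RNA too. The deciding experiment is therefore separate: quantitative RT-PCR and flow cytometry at my imaging time and at 24 hours, against myoblasts pulsed without probe. I'll take the lowest concentration on the detection plateau that moves neither measurement. My starting guess is 0.4-0.8 µM, but that range has little evidence behind it and may not transfer to muscle cells.

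Then I'll count between 30 minutes and 5 hours after loading, since waiting overnight could cost me half the spots. If I want whole-cell intensities, I'll subtract autofluorescence and use signal = reporter − (reference × R), with R being the reporter-to-reference ratio of unbound probe at identical settings. That is only semiquantitative, so I'll check it against counts. Any move to shorter arrays or native transcripts will need its own validation.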